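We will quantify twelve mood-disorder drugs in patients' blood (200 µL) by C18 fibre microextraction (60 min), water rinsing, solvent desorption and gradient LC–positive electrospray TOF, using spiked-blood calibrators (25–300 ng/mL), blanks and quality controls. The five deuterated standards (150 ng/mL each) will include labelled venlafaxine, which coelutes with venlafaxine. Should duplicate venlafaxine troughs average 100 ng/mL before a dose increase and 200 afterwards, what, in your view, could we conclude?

A C18 fibre takes up drugs from blood while leaving most cells, protein and salt behind, and the water rinse removes much of what clings to it. After chromatography, venlafaxine is quantified from its peak area relative to the deuterated standard, against calibrators extracted from blood in the same way.

Some lipids and other blood components will still be extracted and could suppress or enhance electrospray ionisation. To distort the result, however, they would have to affect venlafaxine differently from its labelled analogue. The two are chemically almost identical and coelute, so they experience the same conditions in the source. If one sample suppressed both signals by 40%, their ratio would be unchanged. Any residual difference would be far too small to create a twofold rise.

Both results lie comfortably within the 25–300 ng/mL calibration range and near the internal standard concentration. With acceptable blanks, quality controls and duplicate agreement, the change also greatly exceeds the roughly 15% error normally allowed for such an assay.

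You could conclude that the whole-blood trough concentration of venlafaxine approximately doubled after the dose increase, from about 100 to about 200 ng/mL. This is a real rise in the parent drug, consistent with greater exposure at the higher dose.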